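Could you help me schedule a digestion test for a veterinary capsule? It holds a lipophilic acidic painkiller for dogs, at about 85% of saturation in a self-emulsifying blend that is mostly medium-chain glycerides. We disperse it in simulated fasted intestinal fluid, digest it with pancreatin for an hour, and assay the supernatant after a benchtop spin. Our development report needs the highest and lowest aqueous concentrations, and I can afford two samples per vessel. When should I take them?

Take one sample just before adding pancreatin and the other about 5 minutes afterwards, inhibiting its lipase immediately. Fine droplets stay in the supernatant, so the undigested dispersion will probably give your highest value. Early digestion can drive drug into a dense oil and precipitate, from which it partly returns. A 60-minute sample could therefore miss the minimum badly. Spin both samples identically, and avoid the oil just above the pellet. This timing rests on one acid and its salts, so check it with a pilot time course if you can.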